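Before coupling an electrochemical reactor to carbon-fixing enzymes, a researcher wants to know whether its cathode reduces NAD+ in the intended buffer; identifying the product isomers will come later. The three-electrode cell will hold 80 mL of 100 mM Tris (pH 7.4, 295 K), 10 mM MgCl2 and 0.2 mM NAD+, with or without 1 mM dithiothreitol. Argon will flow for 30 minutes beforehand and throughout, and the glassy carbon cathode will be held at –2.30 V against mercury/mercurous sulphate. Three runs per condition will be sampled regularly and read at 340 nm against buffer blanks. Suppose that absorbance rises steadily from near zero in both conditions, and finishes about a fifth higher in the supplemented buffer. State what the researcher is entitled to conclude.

I imagine an NAD+ molecule drifting towards this cathode. The argon has removed most of the oxygen, and the surface sits at roughly –1.65 V against the standard hydrogen electrode, amply negative enough to give it an electron. As a radical, it can pair with another or take a second electron and a proton. It leaves as a dimer, 1,4-NADH or another reduced isomer, and these absorb around 340 nm where NAD+ barely does. That mixture would matter to an enzyme, but every one of those routes counts as reduction, which is all that is being asked now.

Could something else make the absorbance rise? Hydrogen evolution makes the surface alkaline, so I consider magnesium hydroxide haze or alkaline reactions of NAD+. However, the cell holds roughly 7 mmol of protonated Tris, while an illustrative 10 mA for an hour generates only about 0.4 mmol of base. The bulk solution should stay far below the pH needed for either. Once withdrawn into a cuvette, the reduced products should also survive a prompt reading in this buffer.

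With dithiothreitol present, my molecule could form a thiol adduct, but that is weakly favoured at pH 7.4 and 1 mM thiol. Oxidised dithiothreitol absorbs mainly near 280 nm and adds little at 340 nm. Neither could explain the rise in the unsupplemented buffer anyway. The extra fifth might reflect more conversion, better survival of the products, or a mixture that absorbs more strongly, and one wavelength cannot separate these.

I think the researcher is entitled to conclude that the cathode reduces NAD+ to products absorbing at 340 nm in this buffer, both with and without dithiothreitol, and that the supplement gives about 20% more final absorbance. How much is enzymatically active 1,4-NADH, and whether dithiothreitol increases that amount, remains for the planned product analysis.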